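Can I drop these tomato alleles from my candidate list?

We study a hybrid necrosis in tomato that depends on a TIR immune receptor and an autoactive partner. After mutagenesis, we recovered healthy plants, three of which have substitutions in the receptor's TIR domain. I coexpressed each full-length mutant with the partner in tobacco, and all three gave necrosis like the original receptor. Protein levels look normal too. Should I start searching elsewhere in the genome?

Dropping them now could mislabel real suppressors as passengers. A defective TIR domain can still support necrosis in an overexpressed pair, perhaps because abundance compensates or because the complex signals differently. Another trigger may simply give the same answer.

Find a piece of the unmutated receptor that contains the TIR domain, covers your sites and reliably kills tobacco on its own. If none does, you will have to rely on genetics. Otherwise, make the three mutant versions and express them without partner or effector. Put the unmutated piece and GFP on the same leaf, take blot samples before collapse, and score around day three.

Consistently weaker necrosis in either the fragment or the full-length test means impairment, provided the protein accumulates normally. A failed fragment therefore counts despite your existing results. Only alleles that pass both become passenger candidates.

The support for this comes from very few alleles, and fragments could exaggerate harmless changes. Add a neutral variant if you have one, and check in tomato whether each allele cosegregates with healthy growth.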